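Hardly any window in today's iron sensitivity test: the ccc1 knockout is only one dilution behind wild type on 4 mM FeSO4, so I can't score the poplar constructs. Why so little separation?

Most likely the cells are seeing too little available iron. I would check these in order:

1. The dose is too low for your medium. YPD binds iron and higher pH speeds oxidation, so 4 mM can be marginal. Use synthetic medium at about pH 5 and titrate upwards.
2. The iron has oxidised, especially if the stock was yellow or cloudy. Filter-sterilise fresh FeSO4, add it to agar at about 55°C with 1 mM ascorbate, and use the plates within a day.
3. The spots were too heavy or scored late, letting the knockout catch up. Start at OD600 0.1, use fivefold dilutions and photograph daily from day two.
4. The knockout is mixed or has acquired a suppressor. Restreak from the freezer and confirm the deletion by PCR, though this won't detect suppressors.

The quickest test is to spot just wild type and knockout, both carrying empty vector, on fresh plates with 0, 4, 6, 8 and 10 mM iron. Include today's knockout and a fresh isolate. Separation at 4 mM implicates today's plates or spotting, separation only higher up means dose, and a difference between isolates means strain. If nothing separates, get a new knockout with its matched parent.

Retest the poplar constructs at the lowest dose giving at least a hundredfold gap, so partial rescue still shows.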